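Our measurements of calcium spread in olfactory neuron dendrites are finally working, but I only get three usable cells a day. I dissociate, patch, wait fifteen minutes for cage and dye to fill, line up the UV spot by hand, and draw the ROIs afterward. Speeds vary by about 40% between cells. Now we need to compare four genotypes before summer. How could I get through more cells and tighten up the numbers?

The biggest gain would come from dropping the patch step and loading whole dishes with AM esters. It may also give truer speeds, because the cage is a calcium chelator and whole-cell loading can slow spread, especially toward the pipette, probably by continually supplying fresh cage.

Start with about 5 µM NP-EGTA AM and 2 to 5 µM Fluo-4 AM or Cal-520 AM in 0.02% Pluronic for 30 to 45 minutes at room temperature, then wash for 20 to 30 minutes. Stagger the coverslips so that one is always ready. First spend a week comparing against patched wild-type cells, including a flash control without cage. Faster spread in intact cells would not mean that the method has failed, and the two sets should not be pooled. You lose control of voltage and cage concentration, so load genotypes side by side and compare at similar response sizes.

If you need voltage clamp, combine AM loading with perforated patch. If AM loading fails, keep patching with the same internal and pipette position, and treat the speeds as relative. Measure when a red tracer plateaus in the distal dendrite, as fifteen minutes may be more than you need. Set an access resistance cutoff and abandon poor cells early. Coating coverslips with concanavalin A helps keep dendrites flat and still.

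Either way, fix the UV spot at a marked screen position and bring each cell to it with the stage, always at the same distance from the knob. Check flash output daily, hold temperature within a degree, and use a consistent window after dissociation. Replace hand-drawn ROIs with a script that bins a line along the dendrite and fits time to half peak against distance. Try this on your existing recordings first, since it may remove some scatter for free and show whether speed tracks diameter, response size or access resistance.

Some of that 40% will be biological. If it is the standard deviation, detecting a 30% difference with 80% power takes roughly 30 cells per genotype, or nearer 40 allowing for three comparisons with wild type. That is over fifty recording days at your present rate, but sixteen at ten cells a day. Cells from one animal are not independent, so treat these numbers as a minimum, use at least five or six animals per genotype, and include animal and loading batch in the analysis. Interleave genotypes, record blind, and freeze the protocol before starting. If time runs short, prioritize the most important comparison.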